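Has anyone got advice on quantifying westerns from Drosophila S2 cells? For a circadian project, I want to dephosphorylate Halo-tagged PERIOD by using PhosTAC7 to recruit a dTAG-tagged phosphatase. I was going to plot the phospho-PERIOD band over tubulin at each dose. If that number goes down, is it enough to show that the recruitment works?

No, because having less PERIOD would lower it too. PhosTAC7 depletes TFEB-Halo in human U2OS cells without a dephosphorylation shift, though that doesn't establish what happens in fly cells. Check by treating cells expressing only the PERIOD fusion with vehicle or your maximum dose for the intended duration, then comparing all PERIOD bands and smear against tubulin. In the main experiment, divide phospho-PERIOD by total PERIOD and include an inactive phosphatase mutant. Stay with Halo if PERIOD levels hold and the ratio drops only with compound plus active enzyme.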